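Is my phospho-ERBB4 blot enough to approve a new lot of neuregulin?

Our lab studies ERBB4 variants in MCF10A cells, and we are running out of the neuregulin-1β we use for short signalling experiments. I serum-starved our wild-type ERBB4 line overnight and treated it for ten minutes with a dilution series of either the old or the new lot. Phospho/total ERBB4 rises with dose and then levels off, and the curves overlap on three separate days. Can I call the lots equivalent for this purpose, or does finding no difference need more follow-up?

You can approve the lot, provided the agreement falls within your lab's normal tolerance.

A match in this assay is misleading when someone uses it to decide that an ERBB4 variant is not activating. A variant can respond just like wild type to a brief pulse and still show greater phosphorylation during sustained deprivation. For that question, you would blot MCF10A cells after eight days in serum-containing medium lacking EGF, both with and without ongoing neuregulin.

Every one of your wells, however, contains the same wild-type line. There is no variant whose activity could be hidden. You want to know whether two vials trigger the same immediate response, and a ten-minute treatment measures that directly. Another eight days of culture would not help you decide.

Finish in the ordinary way. Fit phospho/total ERBB4 against log concentration for each lot, then compare the half-maximal concentrations and plateaus across your three runs. Make sure the bands are within the detector's linear range, and pay most attention to the rising part of the curve, because saturating doses can conceal a weaker preparation. Then record the lot number and start using it.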